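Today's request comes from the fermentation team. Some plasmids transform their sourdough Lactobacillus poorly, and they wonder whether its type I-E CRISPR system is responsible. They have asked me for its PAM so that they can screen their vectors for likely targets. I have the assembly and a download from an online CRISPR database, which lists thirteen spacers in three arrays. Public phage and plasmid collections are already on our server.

Most people would BLAST the download, keep hits with up to three mismatches, and make a logo of the flanks. I am tempted too, but these arrays are short. A couple of worn end repeats may have led the finder to call the repeat too short and hand the remainder to every spacer.

At about 0.75 mismatches per extra base, seven leftover bases would cost five mismatches, and even a perfect target would usually fail. If they sat at the 5′ end, my flank would stop seven bases early and miss the PAM. Taking more upstream sequence would not help. This is the order I need instead.

1. I will recover the arrays and their surroundings from the assembly, separate the repeat families, and set direction using RNA data or a characterized relative.

2. Most importantly, I will line up the unique spacers by their first bases, then by their last, and score each column by its commonest base's frequency. If several end columns are almost fixed, I will count inward until that stops. A single fixed base is not enough, since acquisition can be biased.

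3. I will give that many bases back to each adjoining repeat, including the outermost one, however poorly it matches. Internal repeats must agree among themselves and with any known relative. If the repeats are complete and the spacer ends diverse, the calls stand.

4. Where arrays are neighbors, I will align the DNA between them in case degenerate repeats conceal more spacers.

5. I will search our collections with arrays masked, stretch hits to the entire spacer, and then count mismatches. From the strand that reads like the spacer, I will extract ten bases per side, deduplicate, and plot the sides separately.

Several different spacers should support a motif immediately 5′ of the protospacer. If it lands 3′, I will recheck direction, and if mismatches crowd one end, I will recheck my cuts. The team should treat it as a prediction until a plasmid interference test supports it.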